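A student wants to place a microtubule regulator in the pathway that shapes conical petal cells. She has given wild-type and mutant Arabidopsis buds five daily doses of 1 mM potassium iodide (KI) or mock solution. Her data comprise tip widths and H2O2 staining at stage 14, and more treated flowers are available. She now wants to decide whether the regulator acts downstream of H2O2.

Such data arise from petals that have adjusted to days of H2O2 scavenging, which can raise superoxide. A pathway built on H2O2 alone may therefore name the wrong signal.

Before ordering the pathway, stain sibling petals of each genotype with dihydroethidium (DHE) for superoxide and CM-H2DCFDA for H2O2. Set DHE gain on KI petals and lock it. Divide background-subtracted KI intensities by mock intensities, expecting DHE above one and CM-H2DCFDA below one. Results vary between laboratories, so check both directions. If both signals move, the regulator could be responding to either species or both.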